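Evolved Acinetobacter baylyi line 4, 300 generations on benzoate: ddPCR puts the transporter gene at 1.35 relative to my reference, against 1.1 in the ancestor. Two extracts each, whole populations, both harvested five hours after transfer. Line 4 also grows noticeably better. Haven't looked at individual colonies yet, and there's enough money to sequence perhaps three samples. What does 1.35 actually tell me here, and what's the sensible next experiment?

It tells you that line 4 averages about 23% more transporter copies per reference copy than the ancestor. My best bet is an amplification in part of the population, since A. baylyi readily amplifies genes under selection. However, the average cannot distinguish a duplication in a quarter of the cells from ten copies in 2 to 3% of them, and it doesn't show that amplification caused the better growth.

The other real possibility is replication. Growing cells carry more copies of genes near the origin, and at five hours your two cultures may be in quite different growth states. The ancestor's 1.1 hints at this effect, so check where both genes lie. If the transporter is nearer the origin, faster growth could explain some or all of the rise.

Before sequencing, repeat the ddPCR on three independent cultures of each, grown fully to stationary phase on benzoate. Older cultures may still hold partly replicated chromosomes, so add a reference as far from the origin as the transporter. Put it on the opposite chromosome arm, since a close neighbor could be amplified too. Digest the DNA with an enzyme that cuts between potential repeats but outside the amplicons, because linked copies share a droplet and are undercounted. If both settle near 1.0, replication was the likely cause. If line 4 stays above the ancestor against the new reference, amplification is likely.

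Meanwhile, plate line 4 on benzoate and screen 24 to 48 colonies by ddPCR or qPCR, including different colony sizes. That should catch a common duplication, though it could miss a rare large array. Keep the clones on benzoate and freeze them promptly, since arrays collapse without selection. Compare growth of clones with and without extra copies. If both grow equally well, another mutation probably explains the improvement.

I would then sequence the ancestor, one amplified clone and the whole population, using stationary cultures and aiming for about 50-fold coverage for clones and 200-fold for the population. Look for coverage steps, new junctions and point mutations, for example with breseq. If no amplified clone turns up, substitute your best grower.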